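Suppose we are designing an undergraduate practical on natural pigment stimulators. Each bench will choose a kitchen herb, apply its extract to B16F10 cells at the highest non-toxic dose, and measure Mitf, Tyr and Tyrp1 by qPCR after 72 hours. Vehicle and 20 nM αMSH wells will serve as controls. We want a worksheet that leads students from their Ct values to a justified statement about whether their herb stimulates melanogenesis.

Begin with what a well measures. For each gene, ΔCt = Ct(gene) − Ct(β-actin), which reflects expression under that well's particular conditions.

Extract against vehicle therefore tells us what the herb does alone. The 20 nM control, judged by Mitf and Tyr, tells us that the cells respond to strong αMSH. Neither comparison tells us what the herb does in company.

That gap matters, because a melanogenic extract can leave all three transcripts unchanged alone, yet raise them alongside low αMSH or keratinocytes. A flat result thus fits both an inactive herb and one of this kind.

To separate them, add a well with extract plus 0.2 nM αMSH, a treatment called priming. To credit a change to the extract, we also need 0.2 nM alone, lowered if it differs from vehicle. It follows that:

ΔΔCt = ΔCt(primed extract) − ΔCt(priming alone)

Fold change = 2^(−ΔΔCt)

A rise seen only here could just be two weak stimuli adding up, so students should write "active with priming". Benches with no rise in either comparison should conclude that keratinocyte co-culture is the next test.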